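Timing how quickly fluorescent cargo leaves the Golgi is meant to reveal which sorting factors export needs. Yet cells lacking the factor AP-1 can empty the Golgi at normal speed, because cargo escapes through tubules that depend on microtubules. A measure of the total can conceal a change of route.

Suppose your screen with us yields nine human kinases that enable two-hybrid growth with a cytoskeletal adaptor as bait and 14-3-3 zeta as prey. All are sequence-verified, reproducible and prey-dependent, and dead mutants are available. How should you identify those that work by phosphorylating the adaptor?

Colonies also report an outcome without its route, so a second mechanism can cover for a disabled one. Read catalysis for AP-1 and growth for export. The equivalent of the tubules is probably bridging, since 14-3-3 binds many kinases and one that also holds your bait needs no activity to join them. Sorting by dead-mutant growth could thus discard kinases that do both.

The tubules can be blocked with a drug, but you have no ready blocker of bridging. Keep such hits as "phosphorylation undetermined" and move all nine into mammalian cells. Compare active kinase, dead kinase and empty vector at matched expression. Measure phosphoprotein stain per total immunoprecipitated adaptor, and adaptor captured by recombinant prey per input. Advance any whose active form reproducibly beats both controls in both assays.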